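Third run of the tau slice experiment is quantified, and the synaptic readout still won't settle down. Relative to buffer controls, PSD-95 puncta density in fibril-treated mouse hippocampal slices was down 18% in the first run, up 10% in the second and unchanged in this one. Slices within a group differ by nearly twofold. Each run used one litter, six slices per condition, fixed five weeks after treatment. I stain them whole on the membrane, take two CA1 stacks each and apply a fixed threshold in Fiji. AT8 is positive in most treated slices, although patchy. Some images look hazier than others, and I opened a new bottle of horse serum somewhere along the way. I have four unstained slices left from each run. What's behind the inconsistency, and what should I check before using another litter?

My best bet is measurement noise from uneven antibody penetration and imaging depth. Whole slices stain and scatter unevenly, and a fixed threshold turns that haze into different puncta counts. With twofold scatter and six slices, all three results are compatible with no effect.

I'd check these in order:

- Plot puncta density against depth in your existing stacks, and compare counts with background. If counts track either, reanalyze blinded at a matched shallow depth, using background subtraction and local spot detection.
- Resection two spare slices per run at 20 to 30 microns, then stain and image everything together, adding a presynaptic marker, MAP2 and AT8. Tighter counts would implicate the whole-mount method. Keep the rest for confirmation.
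- Patchy seeding could dilute real loss, so compare AT8-rich and AT8-poor fields, always within stratum radiatum.
- Serum is less likely, since it can't readily explain scatter within runs. Check whether the lot changed and control slices worsened afterwards, then reserve one lot.

Only use another litter once control counts are consistent. Split each pup's slices between treatments, average by pup and size the experiment from that variance. If puncta remain noisy, try PSD-95 blots on pooled slices. If they tighten and show no difference, there may be little synapse loss at five weeks.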